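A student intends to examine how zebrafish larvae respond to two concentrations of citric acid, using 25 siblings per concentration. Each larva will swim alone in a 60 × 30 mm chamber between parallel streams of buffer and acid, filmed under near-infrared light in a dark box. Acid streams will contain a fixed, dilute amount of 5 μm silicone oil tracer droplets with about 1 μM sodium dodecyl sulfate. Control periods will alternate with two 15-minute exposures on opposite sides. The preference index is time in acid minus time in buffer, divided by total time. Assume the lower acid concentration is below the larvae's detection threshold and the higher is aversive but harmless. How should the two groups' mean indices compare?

Let's start with the index: equal time in both streams gives zero, and avoidance of acid gives a negative number. Now suppose we got a misleading answer while the control periods looked fine. What could they have missed? If those periods use plain buffer, they never test the tracer, which travels only with the acid. A larva responding to droplets or surfactant would then appear to be responding to acid.

How large could that effect be? Silicone oil is inert and practically insoluble, and the droplets are dilute and only 5 μm across. Under near-infrared light in a dark box, they offer essentially no visual cue. The surfactant, at 1 μM, is about 0.3 mg/L, thousands of times below the concentration at which it forms micelles in water, and is unlikely to irritate over 15 minutes. We can't exclude faint detection, but both groups receive the same amount. A modest response would shift both means together, and it would have to overwhelm a clearly aversive acid to hide their difference. That is unlikely, and the subthreshold group would itself reveal such a response by departing from zero.

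We might also worry that larvae favour one side of the chamber. Because the acid is presented for equal periods on opposite sides, a steady side preference cancels when we combine the exposures, and the control periods would show it anyway.

So we expect the lower concentration to give a mean index near zero, with individuals scattered on either side, and the higher concentration to give a clearly lower, negative mean. It should not reach −1, because larvae must enter or approach the acid to detect it. Purely as an illustration, spending 30% of the time in acid would give −0.4.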